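A canola pathologist who sees large blackleg lesions on a resistant variety naturally assumes that the fungus has beaten the resistance gene. Yet some plant backgrounds simply express that resistance poorly, and nobody knows why. A line selected for one gene has other traits too, and they can be mistaken for the power of whatever is applied to it.

I thought of this while reading your outline.

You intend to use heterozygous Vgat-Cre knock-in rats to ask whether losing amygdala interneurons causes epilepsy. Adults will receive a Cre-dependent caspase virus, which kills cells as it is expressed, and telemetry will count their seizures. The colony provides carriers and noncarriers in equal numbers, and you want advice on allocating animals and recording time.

You too would be relying on a special line to respond like an ordinary one, and any frailty in it will be charged to the treatment. The rat stands where the seedling does, and the virus where the fungus does. If carriers seize readily anyway, ablation will look more potent than it is.

For your rats this is only a suspicion. But heterozygous Vgat-FlpO mice can seize after injection and implantation without ablation, about as often as mice ablated weeks earlier. That evidence is limited to one colony, and the insertion may or may not be responsible. Still, it means noncarriers cannot establish your claim.

Randomize carriers to caspase or control virus, with identical surgery. Since caspase injected at implantation allows no clean baseline, implant electrodes and a guide cannula first. Wait two weeks, record for at least one, then infuse and record through cell loss and four weeks beyond. The control carriers should reveal any background seizures, and their change from baseline is what you must subtract.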